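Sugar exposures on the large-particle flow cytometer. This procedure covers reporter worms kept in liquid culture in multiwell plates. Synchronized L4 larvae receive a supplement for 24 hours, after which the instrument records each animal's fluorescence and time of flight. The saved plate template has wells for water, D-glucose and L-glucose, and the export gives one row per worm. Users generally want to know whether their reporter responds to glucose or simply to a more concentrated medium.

1. Add sorbitol wells to the template before the first run. This matters more than any instrument setting. L-glucose escapes metabolism but retains glucose's reactivity, so it can move a reporter for reasons unrelated to osmolarity. With the saved layout, a real response to both sugars could be dismissed as osmotic. Sorbitol raises osmolarity without that reducing chemistry.

2. Dose all four conditions from one worm suspension. For 40 mM, add 40 µL of 1 M stock to 960 µL of culture, and give baseline wells 40 µL of water. This matches both molarity and dilution of the food.

3. Randomize well positions and keep the plate humidified, because evaporation concentrates the medium.

4. Apply the same size gate throughout, average by well, and repeat with independent cultures. Counting more worms from one well does not provide biological replication.

5. Calculate three differences with confidence intervals. Sorbitol minus water estimates the osmotic effect. L-glucose minus sorbitol estimates the nonosmotic effect the glucoses share. D-glucose minus L-glucose estimates the D-specific effect. Together they equal the total D-glucose response, although their labels hold only if the effects are additive.

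6. Compare D-glucose directly with sorbitol too. A claim that either glucose exceeds the osmotic effect needs its own contrast, whatever the test of sorbitol against water shows.

7. Interpret the conditions together. Matching responses to all three solutes suggest osmolarity. Responses to the two glucoses alone suggest glucose acting without being metabolized. A response confined to D-glucose suggests metabolism or stereospecific recognition. Mark older runs as unresolved if both glucoses acted and sorbitol was absent.

8. Confirm the full layout with killed bacteria, since living cultures can metabolize sorbitol and D-glucose. If sorbitol remains equivocal, include a chemically unrelated osmolyte.

Evidence for L-glucose activity covers few readouts, and some phenotypes do not respond to it. Run this layout for each new reporter, and investigate mechanism separately.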